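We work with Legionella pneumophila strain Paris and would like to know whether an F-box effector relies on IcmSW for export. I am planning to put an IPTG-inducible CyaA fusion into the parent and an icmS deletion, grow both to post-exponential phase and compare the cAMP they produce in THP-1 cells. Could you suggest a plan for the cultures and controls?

Move the harvest earlier. In Lp02, stationary ΔicmS cells lose DotL, the coupling protein, while wild type retains it, so even phase-matched cultures can suggest false dependence. This is not established in Paris, but the precaution costs little with an inducible fusion.

Induce in early exponential phase and collect both strains about 2.5 hours later, in late exponential phase. Confirm equal fusion levels and include the adaptor-independent effector RalF. If mutant RalF export is low, check DotL, viability and the strain. If it matches the parent's, score poor export of your effector as dependence.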